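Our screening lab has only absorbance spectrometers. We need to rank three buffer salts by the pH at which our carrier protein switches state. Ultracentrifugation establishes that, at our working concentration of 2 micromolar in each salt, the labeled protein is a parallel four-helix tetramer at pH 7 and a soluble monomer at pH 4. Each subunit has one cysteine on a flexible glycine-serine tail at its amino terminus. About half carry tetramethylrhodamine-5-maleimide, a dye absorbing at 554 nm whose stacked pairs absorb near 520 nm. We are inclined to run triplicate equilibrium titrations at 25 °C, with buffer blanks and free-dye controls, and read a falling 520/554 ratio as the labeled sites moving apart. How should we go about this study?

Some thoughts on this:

Two absorbance readings give a ratio that reports dye stacking, and stacking stands in for subunits being together. Will the tetramer bring enough dyes into contact? Its parallel helices put all four amino termini at one end, and flexible tails let the dyes meet. With half the subunits labeled at random, the chance that a given dye has no labeled partner is one half cubed, so seven in eight have someone to pair with. Monomers carry at most one dye, so dissociation removes that pairing.

Is the signal large enough? About 1 micromolar dye, with an extinction coefficient near 90,000 per molar per centimeter, gives an absorbance around 0.09 in a standard cuvette. Stacking should change that by hundredths, comfortably above ordinary instrument noise with buffer blanks.

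Could acid or salt change the ratio without separating anything? Tetramethylrhodamine absorbance is largely insensitive to pH between 4 and 7, and the free-dye controls would expose direct buffer effects. Untethered rhodamines need far higher concentrations to stack appreciably, so separate monomers should contribute almost no pairs.

That leaves the step I would question hardest, whether losing stacked pairs really reflects the protein's switch. Might the dyes hold the tetramer together, or might acid produce aggregates? Ultracentrifugation has already shown that the labeled protein goes from tetramer to soluble monomer at this concentration in every salt. Stacking could still nudge the midpoint, but the same labeling applies throughout, so I expect a largely shared shift that preserves the order. Likewise, the ratio is not strictly linear in monomer fraction, but similar endpoint spectra would displace all three curves alike.

Run the triplicate equilibrium titrations as proposed, reading a falling 520/554 ratio as the labeled sites moving apart. I am reasonably sure that absorbance alone will do this job, with the salts ranked by their fitted transition midpoints and the replicates showing which differences are resolved.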